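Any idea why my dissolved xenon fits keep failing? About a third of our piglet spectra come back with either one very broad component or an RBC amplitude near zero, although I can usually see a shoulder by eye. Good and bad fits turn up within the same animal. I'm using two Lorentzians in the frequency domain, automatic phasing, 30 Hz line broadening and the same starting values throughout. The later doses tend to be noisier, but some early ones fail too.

My best bet is an underconstrained fit, tipped over by unreliable automatic phasing. A visible shoulder suggests the data are recoverable. I'd work through these in order:

- Automatic phasing struggles because the RBC and membrane peaks generally have different phases. Fit the complex FID with a separate phase for each, dropping any corrupted first points.
- Fixed starting values can miss when the frequency moves. Reference to the gas peak and seed from each piglet's aligned, averaged good spectra, since human defaults may not suit. Try bounds of 1.5 ppm either way and half to twice the starting widths. In pigs, higher oxygen appears to move the RBC peak toward the membrane peak, so if failures follow oxygen increases, extend its lower bound by about 2 ppm.
- Line broadening adds overlap and correlates the noise, so keep the 30 Hz for display only.
- The membrane peak may not be Lorentzian. Try a Voigt shape if strong spectra leave structured residuals.

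For a quick diagnosis, refit ten failures twice, once changing only to manual phasing and once changing only the starting values. Whichever rescues them points to the cause.

For the noisiest doses, average more FIDs, or fix the separation, widths and relative phase from that animal's good spectra. You can still estimate the ratio, but you lose the RBC shift and risk bias if oxygenation changed.

Then reprocess everything the same way, including the fits that looked fine, and inspect any that land on a bound.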